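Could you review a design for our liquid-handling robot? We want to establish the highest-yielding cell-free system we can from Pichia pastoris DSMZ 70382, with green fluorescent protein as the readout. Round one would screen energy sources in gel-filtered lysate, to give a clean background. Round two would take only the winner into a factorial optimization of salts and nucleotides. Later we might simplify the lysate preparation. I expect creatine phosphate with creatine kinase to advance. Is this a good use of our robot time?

Each fluorescence value in such a screen comes from an energy source working in one particular lysate preparation, so the ranking may not carry over to another. Creatine phosphate should indeed win your first round. Yet in crude lysate of this strain, fructose-1,6-bisphosphate (FBP) gives roughly double its yield, and your design would eliminate FBP before you could see that. Filtration may cause the reversal, though differences in reporter, readout or batch could also account for it. Start directly with crude lysate and FBP.

1. Resuspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors.

2. Bead-beat cold with 0.5 mm zirconia beads, beginning with two 15-second cycles. Spin at 1,500 g for five minutes, then spin the supernatant at 8,000 g for ten.

3. Do not gel-filter or dialyze. Add yeast tRNA to 5 µg/mL and RNase inhibitor to 150 U/mL.

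4. Program the center point as 35% lysate, 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 141.5 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates, 0.1 mM amino acids, 0.25 mM spermidine, 5 µM polyG and 1 mM DTT, plus template and T7 RNA polymerase.

5. Keep NAD off the deck, since 0.33 mM reduces yield. Cyclic AMP at 0.15 mM and phosphate at 20 mM give no detectable improvement, so omit them too.

6. Have the robot vary FBP, magnesium, HEPES and the non-ATP nucleotides jointly, because their effects interact. Include no-template wells, and select the mixture with the most fluorescence above background.

A carefully tuned creatine phosphate system could close some of the gap, but it would still need purchased kinase. Cancel round one and spend the robot time optimizing FBP in crude lysate.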